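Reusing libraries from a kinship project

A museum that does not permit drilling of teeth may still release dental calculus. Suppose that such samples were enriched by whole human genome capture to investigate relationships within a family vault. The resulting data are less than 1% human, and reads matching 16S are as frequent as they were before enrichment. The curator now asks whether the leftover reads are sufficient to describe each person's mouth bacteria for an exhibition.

A forecast based on shotgun yields could promise twice the usable data. Capture can roughly halve the fraction of apparent 16S reads assigned to operational taxonomic units (OTUs), even when 16S frequency holds, human content stays low, and human fragments lengthen. Estimate assigned reads as the captured 16S count × the shotgun assignment rate × 0.5. That factor rests on limited evidence, so check it by processing several libraries identically before and after enrichment. Judge sufficiency from assigned counts. The reads that are assigned should still give similar phylum proportions.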